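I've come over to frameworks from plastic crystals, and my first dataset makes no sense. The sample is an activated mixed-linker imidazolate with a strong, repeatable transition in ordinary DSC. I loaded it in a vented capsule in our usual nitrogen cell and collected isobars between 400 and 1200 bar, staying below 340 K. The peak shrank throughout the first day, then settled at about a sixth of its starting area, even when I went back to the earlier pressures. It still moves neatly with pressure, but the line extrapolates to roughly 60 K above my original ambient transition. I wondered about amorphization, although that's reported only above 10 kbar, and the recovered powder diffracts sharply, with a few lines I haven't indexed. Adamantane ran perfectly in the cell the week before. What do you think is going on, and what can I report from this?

Most likely nitrogen has entered the pores and lastingly changed your sample. It simply compresses adamantane, but an activated framework takes it up as a guest. The surviving peak probably belongs to nitrogen-loaded material, so its line needn't extrapolate to the empty framework's transition.

The lost area and new lines suggest partial conversion to a dense, inactive polymorph, and heavily loaded crystals may also stop transforming. Nitrogen can convert ZIF-4 far below the usual collapse thresholds, which depend on the medium, though this needs confirming for your framework. Moisture is a distant alternative. Amorphization fits poorly, since it wouldn't produce new lines.

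Treat the recovered powder as a new material. I'd check in this order:

1. Weigh some and run ordinary DSC in a pierced pan, scanning widely for a weak, displaced peak, plus TGA with mass spectrometry if available. Use helium or argon so you can distinguish nitrogen from water. Finding no nitrogen is inconclusive, as it may already have escaped. If you find water, dry the gas line and load in a glovebox.
2. Index the extra lines against known polymorphs, including zni, and refine mass fractions above and below the transition. The active fraction is f = 1 − w(dense) − w(untransformed), with each w relative to total mass.
3. Reactivate another portion, then repeat DSC and diffraction. If the original peak returns, guest uptake is strongly supported, but a dense polymorph will probably persist. Heating alone can reverse a phase change, so try room-temperature evacuation first.
4. Run fresh powder with the pores kept empty, using either a sealed, collapsible indium capsule or a liquid-medium cell with a bulky silicone oil that stays fluid over your range. Check first that the oil leaves the ambient DSC peak unchanged. Start near 1 bar and use 50 to 100 bar steps, because these transitions can be extremely pressure sensitive and leave your temperature window quickly. This line should extrapolate to your original ambient value.

You can report the settled transition temperatures, slope and apparent heats as behavior under nitrogen, together with the first day's evolution and the unknown loading. Pair them with the recovered powder's ambient scan, but fit only the pressurized points, since gas may escape on venting. Give both ΔS per total mass and ΔS/f, the latter as a lower bound if some inactive material can't be quantified. Don't present them as the empty framework's barocaloric response, or combine that slope with your original entropy change, because they probably describe different compositions and the heats may include adsorption.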